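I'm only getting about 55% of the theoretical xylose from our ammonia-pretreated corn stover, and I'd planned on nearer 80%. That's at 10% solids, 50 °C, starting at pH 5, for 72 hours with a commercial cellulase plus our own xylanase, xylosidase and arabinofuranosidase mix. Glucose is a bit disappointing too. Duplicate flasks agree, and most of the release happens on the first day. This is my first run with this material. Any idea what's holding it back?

My first suspect is pH drift. Ammonia-pretreated stover carries residual alkali that seeps out over hours and can overwhelm a dilute buffer at 10% solids. Fungal enzymes slow considerably above about pH 6, which would explain both sugars being low and the early plateau. Measure the pH in your finished flasks first.

I'd work through the causes in this order:

1. If the pH is above about 5.5, bring it back to 5 and add fresh enzyme to see whether release resumes. Next time, acidify the slurry, let it equilibrate overnight and readjust before adding enzymes. Use 50 to 100 mM citrate and check at 2, 6 and 24 hours. A falling pH with lactate suggests contamination, which calls for sterile handling and an antimicrobial.

2. The missing xylose may be dissolved as oligomers, which is common with this material. Treat some clarified liquor with 4% sulfuric acid at 121 °C for an hour, alongside sugar recovery standards. If xylose rises substantially, add alpha-glucuronidase, which your own mix lacks, and an arabinofuranosidase that handles doubly substituted xylose. Abundant xylobiose points instead to insufficient xylosidase.

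3. Your enzymes may be dying or inhibited. Hold your mix at 50 °C for 24 hours and assay what remains. If activity drops, use 45 °C or split the dose. Much better conversion at 2% solids, with the same dose per gram, suggests inhibition or poor mixing, so try more xylosidase and beta-glucosidase and feed the solids gradually.

4. The pretreatment may have been too mild. If a fivefold enzyme dose at low solids and controlled pH still leaves much of the xylan and glucan insoluble, revisit the pretreatment conditions.

You can run the pH-controlled, low-solids and high-dose flasks together. Also check that your theoretical yield uses this batch's measured xylan and dry weight, and that the 80% target means free xylose, since reported yields sometimes include oligomers.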